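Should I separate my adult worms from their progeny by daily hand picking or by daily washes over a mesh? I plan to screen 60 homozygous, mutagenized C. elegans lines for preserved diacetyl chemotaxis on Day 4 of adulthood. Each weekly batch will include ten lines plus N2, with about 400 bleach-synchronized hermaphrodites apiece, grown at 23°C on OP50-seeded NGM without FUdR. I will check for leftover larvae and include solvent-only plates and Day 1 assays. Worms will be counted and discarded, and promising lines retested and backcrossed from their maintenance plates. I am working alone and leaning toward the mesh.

A chemotaxis index records where the worms on a plate end up, and you want it to tell you how well Day 4 adults still respond to diacetyl. For that, the counted animals must belong to the original cohort, represent their line fairly, and have been handled in a way that does not create differences between lines.

Age is the link the mesh has to earn, since it sorts only by size. Young progeny in the assay would look just like preserved function. At 23°C, though, an egg needs roughly two and a half days to reach adulthood, so daily washes meet the offspring while they are still much thinner than their mothers. Eggs or small larvae carried over once face the mesh again the next day, and your check for leftovers already covers a separation that is working poorly.

Mutagenized lines may differ in size, and unusually thin adults could slip through. That would show up as dwindling numbers, however, and starting with 400 leaves room for ordinary losses. The mesh also retains sluggish animals that a picker might pass over, which suits a screen in which choosing healthy-looking worms would bias the result. Washing could affect behavior, but N2 gets the same treatment in every batch, the solvent plates reveal movement bias unrelated to odor, and Day 1 assays identify lines that simply start out better.

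Nor do you need perfect separation to preserve a genotype. A stray youngster would matter greatly if you were breeding from individual winners. You are scoring populations of homozygous lines, discarding them, and returning to maintenance plates, so a few strays can only nudge an index that you will retest anyway.

Picking, meanwhile, means moving about 4,400 worms a day. Even at five seconds each, that is six hours of uninterrupted work for one person, with its own risks of injury and uneven handling, for little gain in what you can conclude.

Use the daily mesh washes and run the screen as you have planned it.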